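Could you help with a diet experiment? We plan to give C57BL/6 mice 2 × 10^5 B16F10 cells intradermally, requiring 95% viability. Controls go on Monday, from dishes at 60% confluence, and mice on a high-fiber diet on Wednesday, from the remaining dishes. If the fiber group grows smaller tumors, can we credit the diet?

Your groups get identical injections of cells with different pasts. Living material carries its recent conditions into a test. Winter cereal leaves, for instance, predict hardiness better after weeks of frost than when freshly hardened, possibly because frost conditions their membranes.

Wednesday's cells will have had two more days to crowd. Overgrown B16F10 forms tumors less well, probably because it differentiates, so you could credit fiber with a culture effect.

Inject both groups from one harvest, and keep cultures below 80% confluence at every passage. Look at each pellet. Although these cells make melanin, gray to white is what you want, and black points to overgrown, dendritic cells. Replace a black culture with a fresh thaw, even if it passes your viability test.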